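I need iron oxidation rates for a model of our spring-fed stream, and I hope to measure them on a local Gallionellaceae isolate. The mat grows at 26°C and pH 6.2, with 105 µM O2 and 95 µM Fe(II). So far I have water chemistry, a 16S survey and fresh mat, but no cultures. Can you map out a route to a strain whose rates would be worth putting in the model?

The usual first move is to isolate whatever forms a band in semisolid FeS tubes. That band has several times less oxygen than your stream and over ten times less Fe(II), so you could end up modeling a strain suited to another habitat. Simply omitting the gel lets cells fall with their oxides onto virtually anoxic FeS. Your rates depend on selecting the strain on an FeS-free shelf with streamlike chemistry.

First, base the medium on your Na, K, Mg and Ca data, using conductivity as a check. Supplement it with 0.3 mM phosphate, 0.2 mM ammonium, trace metals and vitamins. Once it is autoclaved, match alkalinity and pH using bicarbonate and CO2.

Next, give each 10 mL screw-cap tube a 1–2 mL foundation of sterile medium with 0.5% agarose, allowing 30 minutes to gel. Autoclave 1:1 FeS suspension and medium containing 1.3% agarose. Lean the tube at 45° and solidify 0.5–0.8 mL to one side, keeping part of the foundation bare. Top with 4 mL of gel-free medium. Leave ordinary air in the headspace, as oxygen will be lower at the bottom.

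Before inoculating, spend two weeks tracking that bare shelf in cell-free tubes, using a microelectrode for O2 and colorimetry for Fe(II). If readings are far from your stream's, try another plug size or liquid depth.

Then seed fresh tubes with 100 µL of 10^-4, 10^-5 and 10^-6 dilutions. After 14 days at 26°C without light, recover the shelf floc. Choose the tube with the highest qPCR ratio of Gallionellaceae to bacterial 16S copies, run three or four dilution series to 10^-7, and confirm purity separately, since copy ratios are not cell proportions.

Finally, locate the isolate in your survey before measuring rates. This approach has a short track record and can miss the commonest lineage, in which case your rates may describe only part of the community.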